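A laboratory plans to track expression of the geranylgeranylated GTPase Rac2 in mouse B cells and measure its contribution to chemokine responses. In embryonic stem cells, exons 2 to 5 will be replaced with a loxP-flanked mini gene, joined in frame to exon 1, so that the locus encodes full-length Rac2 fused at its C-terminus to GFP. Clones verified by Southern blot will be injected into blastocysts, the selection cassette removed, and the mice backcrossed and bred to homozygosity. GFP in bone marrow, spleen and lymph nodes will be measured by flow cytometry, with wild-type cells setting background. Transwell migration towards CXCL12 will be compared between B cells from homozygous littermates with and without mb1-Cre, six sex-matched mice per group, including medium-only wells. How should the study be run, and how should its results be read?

I'll start with what the tag does to this particular protein. Rac2 ends in a CAAX motif, CSLL, whose cysteine is geranylgeranylated before the last three residues are removed and the new end is methylated. The transferase needs that motif at the extreme C-terminus. Fusing GFP after it buries the motif inside the chain, so the fusion will not be prenylated. GFP's bulk alone might be tolerated, but losing the lipid removes normal membrane anchoring and RhoGDI binding, which Rac2 needs for chemokine signalling. This should affect essentially every molecule.

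That means the homozygous mice will already be severely deficient in Rac2 function before Cre acts, in all cells that express it. They could still be viable and fluorescent, and the Southern blot would be correct, so nothing planned would warn me. Rac1 should sustain some migration in both groups, and deleting an already disabled protein will change little.

I also wonder about mb1-Cre, which replaces one copy of Cd79a. Heterozygotes generally have near-normal B cell development, so this is a minor concern that a Cre-only control covers.

As designed, I expect similar CXCL12 migration with and without Cre, with both groups probably below true wild type. That would not show that Rac2 is dispensable. GFP would roughly report locus expression, though from a mislocalised protein in functionally mutant animals. I would redesign before making mice, using either an untagged floxed Rac2 with a separate IRES-GFP reporter or an N-terminal GFP fusion that leaves CSLL free. I would then confirm that Cre-negative homozygotes match wild type in Rac2 level, membrane recruitment and migration, and verify deletion in Cre-positive B cells. Only then would the migration difference, corrected for medium-only wells and compared within matched B cell subsets, measure Rac2's contribution.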